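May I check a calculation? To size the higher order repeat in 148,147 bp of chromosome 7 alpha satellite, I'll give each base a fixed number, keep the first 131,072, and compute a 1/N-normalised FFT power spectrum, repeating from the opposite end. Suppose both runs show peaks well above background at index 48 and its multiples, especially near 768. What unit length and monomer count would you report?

It helps to follow what happens to the sequence on its way to the spectrum. Each base receives a number independently of its position, which cannot introduce periodicity. The nonzero mean goes into index zero, and normalisation only rescales the power. A sequence without repeats would therefore not acquire a strong comb at multiples of 48.

Truncation leaves the base order intact but can cut through a repeat, spreading power into neighbouring bins. Half a bin at index 48 corresponds to roughly 30 bp, far short of the 171 bp needed to change the count by one monomer, and the higher harmonics tighten the estimate further. Your two windows mostly overlap, so their agreement mainly shows that the choice of end is unimportant.

I would report a higher order repeat of about 2,730 bp containing 16 monomers. The fundamental gives 131,072/48 ≈ 2,731 bp, the strong peak near 768 gives 131,072/768 ≈ 170.7 bp, as expected for an alpha satellite monomer, and 768/48 = 16. The index 48 itself is the approximate number of higher order copies in your window, equivalent to about 54 across the full region.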